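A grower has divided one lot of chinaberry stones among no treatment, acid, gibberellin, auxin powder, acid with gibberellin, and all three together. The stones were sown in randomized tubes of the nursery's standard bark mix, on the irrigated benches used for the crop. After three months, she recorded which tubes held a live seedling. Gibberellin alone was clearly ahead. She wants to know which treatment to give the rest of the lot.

A seedling count reflects both treatment and surroundings. With n stones, treatment t and setting s, the successes y are binomial with probability p(t, s), so y/n estimates performance in that setting only. Hence closed dishes can favor gibberellin alone while draining soil favors a combination, and dish losers need retesting before being dropped.

Here the counts came from the crop's own mix and irrigation, so s is already the production setting. Expected yield from N stones is N × y/n, which is greatest for the observed winner. She should use gibberellin alone.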